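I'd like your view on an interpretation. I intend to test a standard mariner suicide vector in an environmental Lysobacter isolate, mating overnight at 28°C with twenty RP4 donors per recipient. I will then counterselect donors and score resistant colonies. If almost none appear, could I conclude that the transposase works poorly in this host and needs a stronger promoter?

You would be inferring weak activity from one very forceful condition. Processes driven beyond their optimum can look just like processes that are barely driven. A magnetic mill at top speed can leave dried root coarse, perhaps because the impactor never completes its swing, and grinding longer doesn't fix it.

Your donor excess may be that top speed. Nearly empty plates could reflect dead recipients, and you might blame a perfectly adequate transposase.

Standard vectors lack the entry exclusion that limits repeated RP4 mating, so surplus donors can kill the cells you want to edit. Whether they do in your isolate needs checking. Put trbK, the exclusion gene, inside the transposon under expression signals active in Lysobacter. Compare both vectors at 1:1, 10:1 and 20:1 in triplicate, since protection above 10:1 is uncertain. Count edited and total recipients, including a donor-free control. Survival that falls with donor excess and returns with trbK indicates lethal mating, which you should resolve before changing the transposase promoter.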